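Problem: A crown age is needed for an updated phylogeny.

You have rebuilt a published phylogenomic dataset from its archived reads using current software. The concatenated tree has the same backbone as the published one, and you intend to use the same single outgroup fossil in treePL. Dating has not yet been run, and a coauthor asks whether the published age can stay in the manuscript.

Re-date under several alignments and filters first, and tell your coauthor that the age may change substantially. Processing can alter relative branch lengths, moving dates by tens of percent despite matching backbones and narrow bootstrap intervals. How often this happens is poorly known.

Reproduce the original pipeline and add an alternative alignment, ensuring that one is codon-aware. Filter each at about 15%, 50% and 80% of genes per sample, protecting taxa that define the crown and calibrated nodes. With the calibration unchanged, refit branch lengths, cross-validate smoothing and date bootstraps for every version. Quote the resulting sensitivity range.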